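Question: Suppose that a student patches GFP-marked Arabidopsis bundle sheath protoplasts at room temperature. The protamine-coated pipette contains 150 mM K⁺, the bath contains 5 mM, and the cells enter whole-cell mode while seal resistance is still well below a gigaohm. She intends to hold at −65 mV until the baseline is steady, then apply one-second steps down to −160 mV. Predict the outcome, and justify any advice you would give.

Model answer: The plan relies on an unfinished seal improving while the cell is kept under a constant imposed condition. Tolerance depends on duration as well as intensity, so the mild, lengthy part of a protocol can cost more than its brief extremes.

Here the extreme is −160 mV and the lengthy part is the wait at −65 mV. Theory alone does not say which is worse. Experience with these protoplasts, so far from one laboratory, is that short, strongly negative pulses are tolerated, whereas negative holding without a prior gigaseal often produces an ever larger inward current and then cell loss. The cause is unknown. She is therefore likely to lose many cells before the first step, and might conclude that the batch is unhealthy.

She should hold at a command of 0 mV, selected before contact. The current then usually diminishes and becomes steady within ten minutes, after which small steps will reveal input resistance and access. Much of the K⁺ conductance is active at this hold, so she should omit ordinary leak subtraction, which would remove real current. Her negative pulses can stay, separated by 20–30 seconds at 0 mV.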